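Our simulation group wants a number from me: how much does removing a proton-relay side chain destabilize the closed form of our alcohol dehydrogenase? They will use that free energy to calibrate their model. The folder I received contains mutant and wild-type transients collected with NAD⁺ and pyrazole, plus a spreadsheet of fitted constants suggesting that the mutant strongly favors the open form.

The natural move is to put the spreadsheet values into ΔG = −RT ln(k_close/k_open). But slow deprotonation of bound pyrazole survives saturation and could be masquerading as poor closure. Each tenfold error in that ratio costs about 5.7 kJ/mol at room temperature. I'll first measure tryptophan quenching with trifluoroethanol and caprate in both proteins, varying cofactor and trap. A step preceding trapping must keep its constants across traps, so I'll reject fits that violate this. Then I'll calculate ΔG from a global fit of the fastest trap's curves, flagged as model-dependent.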